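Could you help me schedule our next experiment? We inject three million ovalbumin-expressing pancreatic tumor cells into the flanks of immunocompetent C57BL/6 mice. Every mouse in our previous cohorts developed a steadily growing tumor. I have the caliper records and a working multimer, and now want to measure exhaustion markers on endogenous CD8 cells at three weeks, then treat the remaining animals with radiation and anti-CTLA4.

Keep your usual implantation. When early CD8 responses reject antigenic grafts, a single 200 µg intraperitoneal dose of anti-CD8 at inoculation can rescue take, with CD8 cells returning in about three weeks. Your tumors already establish in every mouse, so depletion is unnecessary and could put later cures at risk.

Inject three million cells as before. At three weeks, harvest a subset for CD8 counts, multimer and exhaustion staining, and peptide-stimulated interferon gamma. Randomize the rest by tumor size to control, radiation, anti-CTLA4 or both, and follow them within humane endpoints.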